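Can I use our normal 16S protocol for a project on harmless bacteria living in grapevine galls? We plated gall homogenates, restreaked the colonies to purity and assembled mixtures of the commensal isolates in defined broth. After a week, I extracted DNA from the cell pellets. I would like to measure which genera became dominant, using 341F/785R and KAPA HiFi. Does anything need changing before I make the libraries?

Go ahead with your normal protocol. Trouble arises when DNA comes directly from plant tissue, where chloroplast swamps the reads. That calls for a reverse primer with a terminal chloroplast mismatch, plus either non-proofreading Taq or a phosphorothioate bond between its last two bases so that proofreading cannot erase it. Results with that design are mixed, so it needs a pilot.

Your DNA comes from purified isolates in defined broth, leaving no chloroplast to suppress. Keep 341F/785R and KAPA HiFi, and check performance with your usual blank and mock community.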